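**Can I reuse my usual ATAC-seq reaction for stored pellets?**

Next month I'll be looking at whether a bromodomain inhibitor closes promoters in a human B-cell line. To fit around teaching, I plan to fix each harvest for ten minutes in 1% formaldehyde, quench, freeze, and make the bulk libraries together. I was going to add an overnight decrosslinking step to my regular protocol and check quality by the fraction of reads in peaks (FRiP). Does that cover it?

**Best answer**

You need one more change, which is to tagment at 55 °C. Your regular 37 °C is right for native nuclei, where going hotter reduces transcription start site (TSS) enrichment. With fixed human B cells, going hotter boosts it around 1.5-fold. You won't get back everything fixation costs, but you get a useful part.

Put about 20,000 washed nuclei in 6.6 µl PBS/0.04% BSA. Add 10 µl 2X Omni or Nextera buffer, 0.2 µl each of 1% digitonin and 10% Tween-20, 2 µl water and 1 µl Tn5. After the incubation, add 60 µl Buffer EB with 0.067% SDS and 1.33 mg/ml proteinase K, and shake at 1,000 rpm and 65 °C for 15 hours. Then purify, amplify and size-select.

FRiP alone would hide the difference, since it is almost the same at both temperatures. Track TSS enrichment and mitochondrial fraction with it, and expect the mitochondrial share to go up. Order enough reads to cover that, and give both inhibitor and vehicle samples 30 minutes at 55 °C.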